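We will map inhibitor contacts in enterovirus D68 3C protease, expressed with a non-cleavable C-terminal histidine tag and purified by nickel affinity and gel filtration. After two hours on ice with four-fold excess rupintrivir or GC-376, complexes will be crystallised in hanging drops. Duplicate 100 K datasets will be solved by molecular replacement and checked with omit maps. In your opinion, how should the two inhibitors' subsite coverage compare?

The 3C protease binds its substrate as an extended strand, recognising glutamine in S1 and neighbouring residues in S2 and S4, with Cys147 attacking the scissile bond. Both inhibitors mimic this substrate and bond covalently to that cysteine, so their coverage follows largely from their length. Rupintrivir is an irreversible Michael acceptor spanning P4 to P1′. GC-376 is a shorter bisulfite adduct that releases an aldehyde, which forms a reversible hemithioacetal.

The retained histidine tag would affect the comparison only if it obstructed the cleft or displaced an inhibitor through crystal packing. The C terminus lies away from the active site, both complexes share the tag, and the covalent adducts form before crystallisation, so it is unlikely to matter. Two hours with a four-fold excess at crystallisation concentrations should give good occupancy, and omit maps are the right check on the poses.

Rupintrivir should therefore cover more of the cleft. Both compounds should place a glutamine-mimicking lactam in S1, hydrogen bonding to His161 and Thr142. In S2, rupintrivir will present its fluorobenzyl group and GC-376 its smaller leucine side chain. Rupintrivir then continues through a largely solvent-exposed P3 valine to a methylisoxazole in S4, while its ethyl ester extends towards S1′. GC-376 should occupy mainly S1 and S2, with its benzyloxycarbonyl cap making looser contacts towards S3 and S4 and the prime side left essentially empty.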